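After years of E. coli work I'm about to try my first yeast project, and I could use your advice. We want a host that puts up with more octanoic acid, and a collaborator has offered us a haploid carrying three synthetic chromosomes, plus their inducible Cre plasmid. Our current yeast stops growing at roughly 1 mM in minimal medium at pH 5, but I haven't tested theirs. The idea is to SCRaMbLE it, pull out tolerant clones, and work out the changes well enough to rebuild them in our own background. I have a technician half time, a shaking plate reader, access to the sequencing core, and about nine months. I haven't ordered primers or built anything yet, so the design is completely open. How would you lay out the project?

I'd run several small, independent SCRaMbLEs and reserve half the time for rebuilding, since proving causality is the slow part.

- In month 1, compare both strains at 0 to 3 mM octanoic acid. Buffer at pH 5, because the pKa is about 4.9 and drift changes toxicity. Match solvent, supplement auxotrophies and sequence their parent.
- Meanwhile, install a ReSCuES reporter, which Cre flips from Ura+ to Leu+ (both markers must be free). Otherwise many survivors may be unrearranged cells that escaped Cre, even if uninduced controls don't grow.
- In months 2 and 3, induce eight to twelve cultures, typically with 1 µM estradiol for 4 to 6 hours, checking switching and viability. Wash, recover overnight, then passage three times without leucine at a dose that strongly inhibits the parent. Include uninduced and induced empty-vector controls with leucine, and freeze every pool.
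- In month 4, isolate colonies, lose the Cre plasmid and retest after growth without acid, since yeast adapts temporarily to weak acids. Check growth on glycerol to exclude respiratory mutants. Screen by PCR across loxPsym sites, since Leu+ shows only that Cre acted.
- In month 5, sequence about ten confirmed, independent winners with long reads, checking copy number too.
- In months 6 to 9, rebuild three to five simple or recurrent changes with Cas9 in both backgrounds, since benefits may not transfer. Measure titre if production is the goal.

Alongside this, serially passage your own strain in rising octanoic acid. It's cheap insurance, and the better main route if theirs starts out much more sensitive.

Yeast settles much faster than E. coli, so shake hard and allow 48 to 72 hours at 30 °C for growth curves.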